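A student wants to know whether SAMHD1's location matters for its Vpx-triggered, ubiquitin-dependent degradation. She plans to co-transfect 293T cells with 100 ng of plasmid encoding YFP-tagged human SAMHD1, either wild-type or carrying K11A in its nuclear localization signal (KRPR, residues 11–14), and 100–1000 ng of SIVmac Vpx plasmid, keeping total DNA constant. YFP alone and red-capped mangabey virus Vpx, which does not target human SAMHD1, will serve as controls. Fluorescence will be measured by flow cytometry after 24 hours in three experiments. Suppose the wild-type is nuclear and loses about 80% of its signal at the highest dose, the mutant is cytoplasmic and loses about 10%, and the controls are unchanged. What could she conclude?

Let's draw the steps. Vpx binds SAMHD1 and recruits it to the CRL4–DCAF1 ligase, which attaches ubiquitin and sends it to the proteasome. K11A changes the protein's location but also removes a lysine, so we should ask whether it simply removes the attachment site.

For that to turn an 80% loss into 10%, K11 would have to be almost the only usable acceptor. SAMHD1 has 626 residues and dozens of lysines, and YFP adds roughly twenty more. Cullin ligases can generally use several exposed lysines within reach, so removing one seldom stops degradation. A uniquely required K11 is possible, but we have no reason to favour it over the relocation we can actually see.

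Could the mutation instead prevent Vpx binding? SIVmac Vpx recognises the C-terminal region of SAMHD1, at the opposite end of the sequence. A single substitution in a flexible N-terminal import signal is unlikely to disrupt that site or unfold the protein. Meanwhile, unchanged YFP and the inactive mangabey Vpx control argue against general toxicity or plasmid competition as the cause of the wild-type loss.

She can reasonably conclude that location matters: SIVmac Vpx efficiently triggers degradation of nuclear SAMHD1, while cytoplasmic SAMHD1 is largely resistant over 24 hours in these cells, even at a tenfold excess of Vpx plasmid. We would not claim from fluorescence alone which step needs the nucleus, or that cytoplasmic degradation never occurs. Restoring import with an added localization signal would be a useful extension, and we would expect it to restore degradation.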